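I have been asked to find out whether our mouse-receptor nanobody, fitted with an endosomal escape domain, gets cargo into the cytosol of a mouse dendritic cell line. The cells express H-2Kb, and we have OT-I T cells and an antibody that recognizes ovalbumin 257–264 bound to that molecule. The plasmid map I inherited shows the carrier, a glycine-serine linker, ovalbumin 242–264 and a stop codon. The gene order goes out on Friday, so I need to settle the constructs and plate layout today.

I should extend the insert to about 242–280, so that 16 native residues follow the epitope. The inherited version stops at the C-terminal anchor, and such a fusion can load surface MHC-I directly from the medium. I could get bright staining with no delivery at all. A tail blocks that loading and makes presentation depend on a proteasomal cut in the cytosol. Controls on the old construct would only show me the background without removing it.

A token extension will not do. One residue can block surface loading, but tails shorter than seven are liable to give no presentation after uptake either, probably because they are removed poorly. My plan is as follows.

1. I will keep the 15 native upstream residues, since a bare epitope on the linker may not be presented, and order tails of 7, 10, 13 and 16 residues.
2. I will incubate cells with each fusion for 3 hours at 4 °C and, separately, for 18 hours at 37 °C, starting near 4 µM for staining or 0.2–1 µM for OT-I assays.
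3. I will take forward the strongest construct that is positive warm and negative cold.
4. I will put that peptide on an escape-deficient nanobody, and also test the active fusion on receptor-negative H-2Kb cells. Both should read as background.
5. I will check that knocking out the peptide transporter TAP substantially lowers presentation.
6. I will inhibit the proteasome, ERAAP (mouse ERAP1) and ER-to-Golgi transport in turn. Each should nearly eliminate activation while sparing the response to pulsed minimal peptide, and a partial effect would suggest mixed routes. I will read interferon-gamma, because drug toxicity confounds killing.

These lengths rest on one human HLA-A*02:01 epitope and one antibody platform, and the mechanism is inferred. My tail screen will have to tell me whether they suit H-2Kb.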